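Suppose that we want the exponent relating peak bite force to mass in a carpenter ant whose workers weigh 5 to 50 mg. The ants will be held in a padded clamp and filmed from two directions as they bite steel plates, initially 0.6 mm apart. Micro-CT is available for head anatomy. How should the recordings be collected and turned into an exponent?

The subjects will meet the instrument at different points in their working ranges, so a model must bring them to a common footing. Anything wrongly held constant in that model is paid for by the quantity being fitted. Chemists risk this when they borrow a one-site molecule's spectral line width to fit electron hopping in a two-site molecule. The width doesn't transfer, and the rate may be inflated.

Our tempting constant is the angle of greatest force. With one narrow optimum for all, the widely gaping small workers get the largest boost, and the exponent falls. But in one leaf-cutter species, small workers appear to peak about 15° wider than large ones, and proper correction raises the exponent. Whether carpenter ants are similar needs testing.

Because the optimum can change with size, estimate it before correcting. Scan a head from each size class, and record at least eight ants within about 25% of that specimen's mass, over several spacings. Standardise for direction and leverage, fit each class's optimum, and regress it on mass. Scale each curve to a maximum of one, divide each force by its curve's value at the bite angle, and fit the exponent to the results.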